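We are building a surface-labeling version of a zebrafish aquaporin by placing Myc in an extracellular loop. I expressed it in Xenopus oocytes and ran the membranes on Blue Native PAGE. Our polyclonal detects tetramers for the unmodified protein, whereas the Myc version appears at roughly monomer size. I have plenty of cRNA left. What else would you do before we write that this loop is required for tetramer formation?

Your priority is to look again with anti-Myc. The serum may bind loose subunits well yet barely recognize tagged tetramers, so that sentence is premature.

1. Check delivery by fractionation and surface proteolysis, confirming that an internal protein survives, and verify detergent extraction.
2. Run paired native blots from the same preparation, one per antibody, with each titrated for native use and imaged at several exposures. Include water-injected oocytes, unmodified aquaporin and an active version tagged elsewhere.
3. Measure hypotonic swelling in all these groups at modest cRNA doses, since both antibodies could overlook an assembled channel.

A specific tetramer band on either blot establishes some assembly. Monomers alone on both, with correspondingly reduced permeability, support an assembly or stability defect, possibly an indirect one.

Normal swelling without a tetramer band needs care. Each aquaporin subunit has its own pore, so transport does not prove tetramerization. Tetramers could also be concealed, rare or split by detergent. A second SDS dimension before probing is worth trying, because it could reveal protein at the tetramer position.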